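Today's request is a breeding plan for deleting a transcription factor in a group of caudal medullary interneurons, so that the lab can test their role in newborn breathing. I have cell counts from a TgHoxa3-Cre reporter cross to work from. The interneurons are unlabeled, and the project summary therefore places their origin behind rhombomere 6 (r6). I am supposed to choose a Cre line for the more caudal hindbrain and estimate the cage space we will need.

The whole plan depends on that origin, and these counts do not establish it. TgHoxa3-Cre reaches only r5 and the rostral part of r6. If our interneurons arise in caudal r6, a driver starting behind r6 could leave their gene intact. We might then see normal breathing and wrongly dismiss the gene.

I will budget first for three separate crosses to one reporter, using MafB-Cre, TgHoxa3-Cre and Egr2-Cre. MafB-Cre is the deciding cross because it includes all of r6. The boundaries rest on little evidence, so I will measure them at E11.5 against the Egr2-Cre r5 stripe.

For each animal, I will calculate the fraction of marker-positive interneurons carrying the reporter. Labeling with MafB-Cre alone would suggest caudal r6, provided Cre is not switching on late in these neurons. In that case I will use MafB-Cre for the deletion, with TgHoxa3-Cre as a comparison expected to spare them. I will shop for another driver only if MafB-Cre leaves them unlabeled despite verified coverage.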